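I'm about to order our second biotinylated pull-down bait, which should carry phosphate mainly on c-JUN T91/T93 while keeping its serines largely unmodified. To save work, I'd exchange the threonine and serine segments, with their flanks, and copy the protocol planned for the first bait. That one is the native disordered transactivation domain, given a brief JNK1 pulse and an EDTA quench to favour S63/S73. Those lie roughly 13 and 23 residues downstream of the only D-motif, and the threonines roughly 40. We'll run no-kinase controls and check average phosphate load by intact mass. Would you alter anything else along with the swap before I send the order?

Moving the threonines closer to the D-motif should help them if distance from the docked kinase is what makes them slow. The domain is disordered, so there is little fold for the swap to disrupt, and carrying the flanks along preserves each site's immediate surroundings.

But the sites also carry their own chemistry with them. Serine and threonine are not equivalent acceptors, their neighbouring residues differ, and T91 and T93 are so close that phosphorylating one may change the rate at the other. In the native protein, position and sequence may both favour S63/S73. After the swap, you could have poorer substrates in the better position competing with better substrates further away. The serines would still be within reach of JNK1, since it reaches the threonines at that distance normally. The rates might simply become similar, and a brief pulse would then give a mixture. EDTA will stop the reaction, but it can only preserve whatever selectivity the pulse achieved.

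Your controls could miss this. The no-kinase sample shows which binding depends on phosphorylation, while intact mass counts phosphates without locating them. An average of two could mean both threonines, both serines or a blend.

For a bait, you can remove the competition by replacing S63 and S73 with alanine. That loses two hydroxyls, which could matter to a partner recognising the unmodified serines, but a no-kinase control of the same mutant keeps that change separate from the effect of phosphate. It also makes the swap unnecessary, which is useful because rearranging segments could disrupt binding sites that extend beyond the flanks you moved.

I would therefore order S63A/S73A in the native segment order, with T91/T93 and the D-motif untouched. Give it a longer JNK1 incubation than the first bait, using your planned intact mass measurement to stop when the doubly phosphorylated species dominates. With the two main competing sites gone, that mass becomes reasonable evidence that the phosphate is where you want it.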